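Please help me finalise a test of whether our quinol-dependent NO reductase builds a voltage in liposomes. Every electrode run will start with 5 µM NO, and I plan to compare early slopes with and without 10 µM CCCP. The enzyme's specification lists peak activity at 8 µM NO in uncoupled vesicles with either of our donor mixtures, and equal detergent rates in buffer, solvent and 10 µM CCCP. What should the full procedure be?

Your starting concentration of 5 µM lies below the 8 µM at which this enzyme is fastest, so early slopes are fine. They become misleading when a run begins with enough NO to inhibit. For one quinol-dependent reductase that means more than about 20 µM, where uncoupled liposomes are clearly slowed and coupled ones are not. Your NO starts below the optimum and only falls, so you needn't search the trace for a later peak. Your detergent figures also show that CCCP is suitable at this dose.

1. Prepare matched anaerobic samples from one liposome batch, with equal enzyme and donor. Give one CCCP and the other the same volume of solvent.

2. Start each at 5 µM NO. Once mixing is complete and the electrode has responded, fit the early slope over the same short concentration interval in both.

3. Divide the CCCP rate by the solvent rate to obtain the respiratory control ratio. Repeat to establish that it is reproducible.

4. Run the pair again with your other donor mixture, to check that the donor isn't making the gradient. Also test liposomes of cytochrome c-dependent NO reductase, which is not electrogenic. With a donor both enzymes accept, such as ascorbate plus phenazine methosulfate, and at similar turnover, these should show no stimulation.

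5. Verify that the membranes hold a gradient by incorporating an aa3-type oxidase alongside your enzyme and measuring its ratio with oxygen. Leakage drives ratios towards 1. To compare preparations, divide each NO ratio by its oxygen ratio.

Consistent stimulation that passes these controls supports voltage generation, though it doesn't demonstrate pumping or identify a proton route. If the vesicles are tight, a ratio near 1 counts against voltage generation. Go ahead with the early slopes as you proposed.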